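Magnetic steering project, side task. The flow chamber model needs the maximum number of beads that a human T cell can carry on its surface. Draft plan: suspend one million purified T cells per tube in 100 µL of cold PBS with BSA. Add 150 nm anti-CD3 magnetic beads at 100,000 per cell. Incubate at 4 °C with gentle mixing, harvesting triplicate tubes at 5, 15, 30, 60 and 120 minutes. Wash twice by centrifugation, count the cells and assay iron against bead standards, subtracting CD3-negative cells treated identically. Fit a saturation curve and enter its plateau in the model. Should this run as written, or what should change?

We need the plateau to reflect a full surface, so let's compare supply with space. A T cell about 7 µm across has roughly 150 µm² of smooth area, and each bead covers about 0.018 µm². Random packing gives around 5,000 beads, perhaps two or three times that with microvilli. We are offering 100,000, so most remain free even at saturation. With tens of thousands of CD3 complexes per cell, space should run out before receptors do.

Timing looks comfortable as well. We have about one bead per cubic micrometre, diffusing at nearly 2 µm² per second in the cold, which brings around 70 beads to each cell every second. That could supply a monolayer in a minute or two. At each encounter, a bead sticks only if it presents a working antibody to CD3. Well-coated beads will do that often and poorly coated ones rarely, so the cells gradually strip the best binders from the suspension. Do we know that enough good ones are present to cover the surface? We don't. If they make up only a few percent, our apparent excess disappears, and the curve flattens although the tube is still full of beads. The packing estimate is too loose to expose a twofold shortfall.

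Collision rates cannot predict whether this happens. The warning comes from a small amount of experimental data on such beads, where one incubation can deliver only about half the attainable load, for reasons not firmly established. The simple test is whether fresh beads raise the iron per cell again.

Let's switch to repeated incubations, because the first plateau may fall well short of capacity. Use 30 minutes at 4 °C per round, pellet and replace the beads, and sample through five rounds. We enter the value where loading stops climbing, after subtracting CD3-negative cells handled identically.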